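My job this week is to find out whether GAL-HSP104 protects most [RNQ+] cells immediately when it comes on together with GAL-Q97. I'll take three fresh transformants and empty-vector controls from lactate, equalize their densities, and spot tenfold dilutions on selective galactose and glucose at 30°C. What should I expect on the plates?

Uneven loading would be the first objection, but the glucose spots will show it.

Toxic protein and rescuer start together here, an arrangement that hides any rescue slower than the damage. In a suppressor screen that causes false negatives: Hsp104 can give scattered colonies from lactate but uniform growth after overnight galactose, probably through gradual loss of Rnq1 seeds.

That only misleads someone who wants to detect eventual suppression, though. I'm asked whether most cells are protected at once. A few cells rescued slowly wouldn't change that answer, and preinduction would let protected cells take over and obscure it.

I expect full growth on glucose, inhibited vector on galactose, and quite possibly just scattered Hsp104 colonies. I'll spot directly as planned, and read such a plate as no immediate protection for most cells.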